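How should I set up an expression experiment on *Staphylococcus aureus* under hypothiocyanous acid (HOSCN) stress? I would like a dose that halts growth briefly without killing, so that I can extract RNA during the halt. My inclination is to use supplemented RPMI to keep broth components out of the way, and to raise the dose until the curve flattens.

Start with LB. Although avoiding broth sounds sensible, mid-log strain COL keeps growing in RPMI supplemented with iron and glutamine even after 250 µM HOSCN. In LB you can expect a halt of about one hour at 135 µM or two hours at 250 µM, with normal growth afterwards.

Use fresh, lactoperoxidase-generated HOSCN with the enzyme filtered out. Assay it by bleaching of 2-nitro-5-thiobenzoate, taking molarity as ΔA412 × dilution factor / (2 × 14,150) for a 1 cm path.

Split three independent cultures into treated and buffer-only halves, and track density for about four hours. Plate before dosing and at harvest to confirm that viable counts have not fallen, as a recovering curve can mask some killing. Verify *merA* induction before you sequence.

With a different strain or density, run 0, 94, 136, 176 and 250 µM and pick a reversible halt that extends past your harvest. For COL, simply add 176 µM to LB cultures at an OD540 of 0.5 and take RNA 30 minutes later.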